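Picture a shortened protein spending four cold hours in cell extract, with beads meant to capture it and its partner. It can be degraded while the full-length version survives, possibly by the proteasome, the cell's disposal machinery. You would then mistake a missing protein for a weak binder.

Now take a chemist measuring the cofactor NADP. A general-purpose metabolite survey can report a rise when the amount really fell, probably because its forms decay and interconvert during extraction and storage. In both cases, the sample apparently goes on reacting during routine handling.

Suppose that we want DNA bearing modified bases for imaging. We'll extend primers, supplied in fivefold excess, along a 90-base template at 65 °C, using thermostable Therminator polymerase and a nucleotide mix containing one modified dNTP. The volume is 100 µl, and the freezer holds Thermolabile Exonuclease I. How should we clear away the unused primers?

The finished reaction is our extract, and the polymerase is the activity nobody has stopped. At digestion temperature, spare primers may pair and be extended. Unlike the degraded protein, they would become harder to destroy, since Exonuclease I spares duplexes. We could end up imaging labelled dimers.

This is an established hazard with the lesion-bypass polymerase Dpo4, where direct digestion is appropriate only when primers are undetectable. For Therminator, we should suspect it and remove polymerase and nucleotides first. Run a column immediately after extension, add ThermoPol buffer to 1X, and digest with 0.5 µl of exonuclease per 100 µl for 4 minutes at 37 °C. Inactivate at 80 °C for 1 minute and repurify. Before dropping that first column, compare a directly digested portion on a gel and look for new short products.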